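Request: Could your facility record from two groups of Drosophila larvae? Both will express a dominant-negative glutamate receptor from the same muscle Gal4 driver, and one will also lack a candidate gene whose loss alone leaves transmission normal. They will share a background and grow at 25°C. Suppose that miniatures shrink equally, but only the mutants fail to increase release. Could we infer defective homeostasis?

Reply: The conditions used to deliver a challenge can sometimes produce the phenotype themselves. With this receptor, rearing at 29°C weakens compensation and 30°C can abolish it, so an innocent gene may be blamed. The driver also lowers quantal size and raises release, making driverless larvae a different baseline.

At your 25°C, however, compensation for this receptor is complete, and both groups carry the driver. That outcome would support a homeostatic defect. Send the crosses as planned. We will calculate each junction's quantal content as mean evoked over mean miniature amplitude, and compare the two groups directly.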